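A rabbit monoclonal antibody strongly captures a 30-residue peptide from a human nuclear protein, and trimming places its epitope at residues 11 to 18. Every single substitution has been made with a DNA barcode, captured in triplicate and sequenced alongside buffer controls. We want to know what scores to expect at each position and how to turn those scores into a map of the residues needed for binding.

A barcode's count reflects its starting abundance and how efficiently its peptide is recovered. Subtracting the buffer mean and standardising against similarly abundant peptides gives Z, which therefore responds to anything that changes recovery. As rough bookkeeping, write R = variant Z / wild-type Z = E × F × C, where E represents epitope recognition, F represents sequence context and C represents added cysteine.

Outside residues 11 to 18, take E as 1. The naive prediction, R = 1, also requires F and C to equal 1. Yet F varies widely in both directions, with no consistent amino acid preference. Bivalent dimers would suggest C above 1, but for a cysteine-free parent it tends to be below 1 everywhere. That direction is empirical, its support is limited, and its mechanism is untested.

For flanking variants without cysteine, R = F, so their spread measures context. If those ratios centre near 1, the median R of flanking cysteine variants estimates C.

One low R consequently cannot establish a low E. Require most replacements to fail, for example mean Z below 5 for at least 12 of 19, before calling a position critical.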